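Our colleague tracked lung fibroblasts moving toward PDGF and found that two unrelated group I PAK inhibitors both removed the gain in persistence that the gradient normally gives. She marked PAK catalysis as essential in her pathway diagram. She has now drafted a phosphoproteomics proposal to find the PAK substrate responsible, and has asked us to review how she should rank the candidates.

The substrate search assumes a requirement that she has not yet established. Inhibited PAK still binds its partners, and in fibroblasts it appears to accumulate as a scaffold that drives excess PI3K signalling. Both drugs could share this on-target effect.

She should first compare drug with vehicle for phospho-AKT over total AKT, cortactin rings and spreading. Labs disagree here, and phospho-AKT falls in some cancer lines, so her own cells need checking.

Whatever that shows, the deciding experiment is vehicle, PAK inhibitor, 10 µM LY294002 and both, each with and without PDGF gradients. Persistence is net displacement divided by path length over equal times, and the response is its increase with the gradient. She must confirm that LY294002 alone spares this response, and that the combination suppresses excess signalling while PAK stays inhibited.

If the response returns, it can run without PAK catalysis when PI3K is inhibited, and she may be seeking an essential substrate that does not exist. If it stays below that with LY294002 alone, ranking candidates becomes reasonable.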